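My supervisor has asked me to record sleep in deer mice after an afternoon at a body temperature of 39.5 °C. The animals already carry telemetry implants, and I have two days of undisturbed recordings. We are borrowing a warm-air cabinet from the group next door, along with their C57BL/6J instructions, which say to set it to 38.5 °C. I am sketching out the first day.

I can't borrow that number. Even laboratory strains differ by five degrees: C58/J needs 33.5 °C and overheats at 38.5 °C, despite resting cooler than B6. My baselines therefore won't predict anything, and neither setting is validated for deer mice.

I'll start two animals near 32 °C, read them every five minutes, and add 0.5–1 °C only after they stabilize under target. Nearing 40 °C means less heat; 40.5 °C or distress means removal and cooling, subject to veterinary advice for this species. I'll keep whichever setting holds both on target throughout.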